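In endometrial cancer cells expressing the receptor FGFR2c, overnight serum starvation can hide receptor activation. Cells kept in 10% serum show similarly high receptor phosphorylation whether or not the ligand FGF2 is added. After 16 hours in 0.5% serum, basal phosphorylation and the cells' own FGF2 both fall markedly, yet added FGF2 still activates the receptor strongly. Starving every well to lower background can therefore make you dismiss an autocrine loop, in which cells activate their receptor with their own ligand, even though your positive control works.

The drop in FGF2 is a likely cause of the lost signal, although starvation could instead remove an activator supplied by serum.

When testing for this loop, measure basal phosphorylation in cells kept in 10% serum, alongside cells starved for 16 hours in 0.5% serum. Treat wells from each condition for 30 minutes with or without 10 ng/mL FGF2, plus vehicle or 300 nM infigratinib, an FGFR inhibitor. Include 5 µg/mL heparin sulphate in all four treatments, and count only signal that the inhibitor removes. Stain for FGF2 in both conditions without added ligand. Full serum reveals activation that starvation misses, but can obscure the response to added FGF2.

Results differ between labs, so check your own cells. If starvation lowers basal signal, keep full serum. If signal and FGF2 both persist, use low serum. If neither condition shows basal signal, confirm that added FGF2 works before reporting none detected.

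This comparison cannot identify the ligand's source. Before calling full-serum signal autocrine, compare verified FGF2 knockdown with a non-targeting control in 10% serum. Signal loss that added FGF2 reverses supports a loop. Persistent signal could reflect residual FGF2, another ligand or serum, so leave the source open.

The starvation effect is established in one endometrial cancer line in two-dimensional culture and may not extend to organoids. FGF7–FGFR2 signaling in rhabdomyosarcoma cells and FGF2–FGFR1 signaling in drug-resistant lung cancer cells can persist without serum, and osteosarcoma cells can release more FGF2 when starved. These exceptions do not show that starvation is safe for FGF2–FGFR2c signaling.

Starve when you are measuring responses to added ligands, or when you know that ligand and basal signaling survive starvation. Otherwise, look for the loop in 10% serum, with starved cells as a parallel comparison.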